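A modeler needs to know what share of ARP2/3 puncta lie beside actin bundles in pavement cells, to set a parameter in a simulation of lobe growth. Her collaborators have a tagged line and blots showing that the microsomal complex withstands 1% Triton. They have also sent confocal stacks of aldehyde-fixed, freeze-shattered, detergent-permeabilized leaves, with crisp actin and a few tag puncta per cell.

A quick count could describe only the puncta that survived staining. For each location, observed puncta roughly equal original puncta multiplied by retention. With B puncta beside bundles and E elsewhere, retained in proportions b and e, the measured share is bB/(bB + eE). This equals the true share only when b equals e.

Neither is known. Detergent can strip ARP2/3 from aldehyde-fixed cells despite its resistance in microsomes, and counting more cells cannot correct that. The complex must therefore be anchored before it can leave.

Prepare new leaves in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Supply the crosslinker MBS, freshly diluted to 400 µM, for 20 minutes. Follow with an hour in 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde. Then wash, shatter, permeabilize in 0.1% Triton and stain.

The gain is unquantified, so compare actin-positive cells with and without MBS against untagged background. Even then, the parameter describes proximity alone, since touching a bundle does not establish nucleation.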